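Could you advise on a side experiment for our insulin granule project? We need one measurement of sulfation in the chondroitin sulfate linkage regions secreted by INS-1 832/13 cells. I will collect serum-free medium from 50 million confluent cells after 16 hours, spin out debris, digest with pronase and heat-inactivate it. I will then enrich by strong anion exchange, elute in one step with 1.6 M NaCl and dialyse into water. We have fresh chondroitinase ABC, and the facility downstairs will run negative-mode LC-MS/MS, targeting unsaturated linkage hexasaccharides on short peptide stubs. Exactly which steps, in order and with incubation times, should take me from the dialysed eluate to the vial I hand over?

Your anion exchanger selects for charge, so the single salt step will release other polyanions along with chondroitin sulfate. Fifty million cells held without serum for 16 hours will shed some DNA and RNA, and even one percent cell death could supply micrograms, plausibly rivalling your chondroitin sulfate. The spin, pronase and dialysis will not reliably remove this material. It could hamper the lyase, and smaller fragments ionise well in negative mode, competing with your scarce linkage peptides.

A nuclease deals with that cheaply, provided its products leave before the chondroitinase goes in. While the chains are intact, a 3 kDa filter retains your analyte and passes short oligonucleotides. After depolymerisation, the two are too similar in size to separate that way.

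The other passengers concern me less. Pronase could attack the added enzymes, but it has been heated and then depleted on the column. Insulin will be largely digested, and dialysis removes the salt. Heparan sulfate stays polymeric, so most will remain with the enzyme on a final filter. Chondroitinase generates abundant disaccharides, but the chromatography should resolve them from your targets, and it naturally leaves the hexasaccharide you want. Ammonium acetate avoids introducing involatile salt.

Dry the eluate. Incubate with 100 U Benzonase in 200 µL of 50 mM Tris, 2 mM MgCl2, pH 8, for two hours at 37 °C, since nucleic acid interference is a plausible, unproven risk. Wash four times on a 3 kDa filter with 50 mM ammonium acetate, pH 8. Digest the retentate with 50 mU chondroitinase ABC for 16 hours at 37 °C. Collect the flow-through from a rinsed 10 kDa filter, lyophilise and submit.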